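Peptide granules grown in excess lanthanide salt can seem, by X-ray scattering, to bind far more metal than they really do. I gather that salt probably accumulates inside them, where subtracting a matched solution can't remove it, and gets counted as bound.

I've also been reading about RPA, a protein stained to gauge the trimming of broken DNA in yeast. It forms unexplained clumps even in mutants that can't trim, so whole-nucleus brightness should exaggerate trimming. In both cases the detector accepts more than the experimenter means to count.

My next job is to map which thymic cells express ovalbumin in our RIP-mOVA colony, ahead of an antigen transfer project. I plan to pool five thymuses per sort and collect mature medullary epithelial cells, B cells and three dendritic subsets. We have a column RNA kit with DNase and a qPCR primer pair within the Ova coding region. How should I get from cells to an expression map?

I'd be treating everything that amplifies as one kind of molecule, and any second contributor would push the estimate up. My equivalent of trapped salt or clumps is antisense RNA. Standard cDNA can capture it, and no-RT wells would stay clean. I could end up crediting dendritic cells with making an antigen that they only collect.

Ordinary qPCR does find Ova across antigen-presenting subsets in RIP-mOVA, dendritic cells included, whereas RIP-OVAhi is positive only in mature medullary epithelium. Antisense is an unproven explanation, but clearly their shared promoter guarantees nothing. I'll survey our own line against nontransgenic cells, splitting each RNA three ways: reverse primer to copy sense, forward primer to copy antisense, and enzyme without primer for self-priming. Once that's validated, I'll use standard curves to report sense copies and the sense fraction for each population.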